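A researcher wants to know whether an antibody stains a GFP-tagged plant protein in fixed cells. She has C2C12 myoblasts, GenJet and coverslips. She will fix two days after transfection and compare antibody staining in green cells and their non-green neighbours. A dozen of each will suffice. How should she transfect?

Delivery disturbs cells shortly before observation, and disturbed cells can misrepresent normal behaviour. Even the approach of a recording pipette leaves some cultured neurons briefly more excitable.

GenJet's standard suspension method leaves C2C12 cells differentiating poorly and expressing little, probably through stress. Work needing myotubes therefore uses attached, 95% confluent myoblasts, barely covered with serum-free medium, and starts differentiation 3.5 hours later.

To mislead, however, the disturbance must affect the property being judged. Her cells may well become poor at fusing, but she is asking whether an antibody binds a fixed protein. Green fluorescence identifies the cells containing it, and she needs very few. She should follow the manufacturer's suspension method, plate on coverslips and stain as planned.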